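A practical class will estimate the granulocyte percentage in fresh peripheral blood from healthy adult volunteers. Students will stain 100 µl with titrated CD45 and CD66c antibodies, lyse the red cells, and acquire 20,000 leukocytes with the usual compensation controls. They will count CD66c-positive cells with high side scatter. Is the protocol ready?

A surface antigen is standing in for a cell's identity, which can cause overcounting when the sample includes populations absent from the original validation. This happens in second-trimester human fetal liver, where CD66c and CD33 appear on a large proportion of CD34+ cells. There, CD66c needs mapping against stem cell markers before anyone treats it as a sign of commitment or a target for removal.

The class, however, is using healthy adult blood, the very material in which the granulocyte staining pattern is established. Mature granulocytes separate clearly, side scatter supports their identity, and circulating CD34+ cells are far too scarce to affect the percentage. Run the protocol as written, dividing the granulocyte count by total CD45+ leukocytes.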